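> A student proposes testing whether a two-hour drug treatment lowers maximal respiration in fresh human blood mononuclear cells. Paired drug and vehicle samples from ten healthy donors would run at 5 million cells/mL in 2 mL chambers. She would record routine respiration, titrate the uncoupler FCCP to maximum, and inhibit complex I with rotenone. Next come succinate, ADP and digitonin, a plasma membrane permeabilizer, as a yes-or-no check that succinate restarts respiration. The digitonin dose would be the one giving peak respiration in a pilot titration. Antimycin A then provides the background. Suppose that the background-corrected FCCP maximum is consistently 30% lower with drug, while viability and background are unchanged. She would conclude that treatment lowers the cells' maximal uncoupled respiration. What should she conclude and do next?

Let's see whether anything could lower that FCCP peak by 30% without the cells having lost uncoupled capacity. My first thought is the uncoupler itself, because too little misses the maximum, too much inhibits respiration, and a drug could shift the optimum. That would undermine a fixed dose, but she titrates each sample to its own peak. Oligomycin can also depress the maximum measured afterwards in intact cells, but she isn't using it.

What about the digitonin? A dose chosen for peak respiration needn't permeabilize every cell or leave every mitochondrion undamaged, and the drug might alter sensitivity to detergent. I'd worry if she were comparing succinate rates quantitatively. But look at the order of additions: the FCCP maximum has been recorded before digitonin goes in, and succinate only has to restart respiration. The one route back into her result is through the antimycin background, which is unchanged between treatments. So that objection goes too.

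Could the chambers simply contain different material? Donors vary in their mix of monocytes, lymphocytes and contaminating platelets, but each pair comes from the same donor and runs at the same cell concentration. Unchanged viability argues against cell death. Ten million cells per chamber should also give a workable signal, and random noise wouldn't produce a consistent drop across ten donors.

That leaves what the number means. Intact cells have to supply fuel to their own mitochondria, so a lower maximum could reflect reduced substrate delivery as well as an impaired respiratory chain. If she were claiming complex I inhibition, we'd have a problem, and her yes-or-no succinate check couldn't rescue it. But she claims only that the cells' maximal uncoupled respiration falls, which holds under either mechanism.

So I'm quite confident in her reading. She should run the experiment as designed and, given that result, conclude that two hours of treatment lowers maximal uncoupled respiration by about 30% under these conditions. Her next step is to report the paired effect with its confidence interval, with no extra control needed.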